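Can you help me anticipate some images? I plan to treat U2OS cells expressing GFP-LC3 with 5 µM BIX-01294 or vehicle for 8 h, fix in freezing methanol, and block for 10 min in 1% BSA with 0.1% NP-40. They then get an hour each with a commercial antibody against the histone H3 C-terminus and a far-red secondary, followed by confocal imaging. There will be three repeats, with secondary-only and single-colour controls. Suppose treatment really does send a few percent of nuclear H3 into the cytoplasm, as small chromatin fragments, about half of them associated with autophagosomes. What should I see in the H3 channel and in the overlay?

Let's start with how much signal we have. If roughly 3% of the H3 is divided among 30 fragments, each holds 0.1% of the nuclear total. For a nucleus of roughly 1,000 cubic micrometres, that equals about one cubic micrometre of chromatin, which is readily detectable. Smaller fragments will be dimmer, but we are looking for concentrated spots against a dark cytoplasm.

Now suppose the images fooled us. Secondary-only and single-colour controls cannot reveal the primary antibody recognising another protein induced by treatment. That protein would have to be abundant, punctate and cross-reactive enough to rival real chromatin. Nothing points to one, and the H3 C-terminus is a standard target, largely unaffected by the tail methylation that BIX-01294 changes. We can regard this as unlikely.

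Could fixation hide the real signal? Methanol can extract soluble proteins and weaken GFP, but it precipitates chromatin and opens membranes, including those of autophagosomes. Membrane-bound GFP-LC3 puncta generally remain visible, so neither effect should erase the pattern.

We should therefore see strongly stained nuclei in both groups, with no obvious dimming from a loss of a few percent. Treated cells should also show small cytoplasmic H3 puncta that are scarce with vehicle, and seeing the faintest may require an exposure that saturates the nucleus. In the overlay, about half of those puncta should overlap, adjoin or sit inside GFP-LC3 spots or rings. The rest will be far-red only, and many LC3 puncta will probably have no H3.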